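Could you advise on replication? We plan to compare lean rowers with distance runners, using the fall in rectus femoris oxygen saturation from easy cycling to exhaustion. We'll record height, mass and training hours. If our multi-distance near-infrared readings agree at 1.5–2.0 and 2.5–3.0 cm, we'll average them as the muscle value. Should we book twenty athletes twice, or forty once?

Either schedule relies on two readings drawn from overlapping material. Any bias in that material enters both, and neither averaging nor repetition removes it. Two different stains can both miss yeast in a blood culture, possibly because each depends on scarce cells landing in a small drop.

Your readings both include subcutaneous fat. Unlike thin pigment, it doesn't cancel in the slope calculation, and its smaller saturation change probably reduces both falls. If your rowers carry slightly more, you could obtain a very precise difference between sports that owes little to muscle.

Agreement between pairs doesn't show that this effect is small, even in lean people, so design the schedule to test it. I'd book forty once, with overlapping ranges of thigh fat in the two sports, since repeat visits add no new thicknesses. Measure thickness under the probe in everyone, and check for higher total hemoglobin at the longer pair as a sign of layering. Then model each pair's fall against thickness and sport together, reporting confidence intervals for both.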